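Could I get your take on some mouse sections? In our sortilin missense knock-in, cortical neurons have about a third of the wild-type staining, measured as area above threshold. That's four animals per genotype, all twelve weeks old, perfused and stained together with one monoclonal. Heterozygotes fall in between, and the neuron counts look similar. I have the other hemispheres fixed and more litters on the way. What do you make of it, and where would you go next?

The intermediate heterozygotes support a real allele effect, and the variant may lower sortilin protein, perhaps through misfolding and degradation. However, a third of the area does not mean a third of the protein, since modest dimming can push many pixels below threshold. Much of sortilin's bright signal comes from its concentration in the trans-Golgi network and endosomes, so a normal amount spread more thinly could also look like loss. The substitution could also weaken your monoclonal's binding, giving the same dose pattern.

I would go in this order:

- Check where the epitope lies, then stain the spare hemispheres with an antibody against a distant region, ideally knockout validated. Normal staining would point to an epitope problem.
- Remeasure your existing images blind, using background-subtracted mean intensity per neuron, with NeuN outlines if available and the animal as your n.
- Snap-freeze unfixed cortex from the next litters. Blot about 20 µg of lysate from four to six mice per genotype with both antibodies, and run Sort1 qPCR and RT-PCR across the edited exon, since knock-ins can disturb splicing. Normal bands despite weak staining with both antibodies would suggest redistribution, which you could check by fractionation or surface labelling.
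- Costain with TGN38 and an ER marker. ER retention, backed by increased Endo H sensitivity, would favour misfolding.

If protein is low on the blot but RNA is normal, test turnover in cultured neurons with a cycloheximide chase, with or without proteasome and lysosome inhibitors. Meanwhile, move the fixed hemispheres into PBS with azide or cryoprotect them, because prolonged fixation can mask epitopes.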